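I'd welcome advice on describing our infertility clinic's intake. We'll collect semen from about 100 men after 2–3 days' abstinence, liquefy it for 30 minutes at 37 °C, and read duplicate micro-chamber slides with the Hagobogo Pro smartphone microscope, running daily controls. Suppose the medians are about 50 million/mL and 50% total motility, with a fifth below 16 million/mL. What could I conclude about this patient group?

Your counts come from image software, which can miss sperm or count debris, and daily controls catch drift better than a constant offset. How much would an offset matter? An illustrative 10–20% counting error would put the median at roughly 40–60 million/mL and move the fraction below 16 million/mL by about two to four percentage points. That is less than your sampling uncertainty, since 20 of 100 has a 95% interval of roughly 13–29%. Miscounting matters most in nearly azoospermic samples, which would fall below the cutoff anyway. Likewise, a few points of motility error would leave the overall picture intact.

You can conclude that median concentration and total motility in your intake exceed the WHO lower reference limits of 16 million/mL and 42%, while about a fifth of the men have a low concentration, against 5% of the fertile reference population. Report the medians, interquartile ranges and that proportion, naming the device. These figures describe clinic attenders, and values above the limits do not establish an individual's fertility.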